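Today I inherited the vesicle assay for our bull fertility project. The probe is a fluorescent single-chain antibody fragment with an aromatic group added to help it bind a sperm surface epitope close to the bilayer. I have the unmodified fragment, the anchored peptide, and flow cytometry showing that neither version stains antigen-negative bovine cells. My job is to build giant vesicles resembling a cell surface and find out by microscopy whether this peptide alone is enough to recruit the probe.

The natural first move would be to copy the outer leaflet's lipids, add peptide and look for bright rims. But I could get those rims with no peptide at all. Aromatic groups can lodge in bare bilayers, and cholesterol makes this worse despite tightening the packing, probably because its small headgroup leaves hydrophobic patches accessible. The flow data cannot reassure me, since cells have a sugar coat that probably protects them. My vesicles need a substitute for it.

I'll centre my recipe on 38.8% POPC, 38.8% cholesterol, 19.4% sphingomyelin and 3% DSPE-PEG2000 by moles, swapping a little POPC for lipid dye.

The essential job is setting the PEG level before any peptide goes in. I'll cover 0 to 5 mol%, holding the other lipids at 2:2:1, and apply each fragment at 250 nM for 15 minutes. For at least 20 vesicles per condition, I'll calculate membrane intensity at the equator over background, where 1 means nothing detectable. I want the least PEG that makes the conjugate look like the unmodified fragment. Every new lipid mixture will need its own series.

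Then I'll mix in the anchored peptide at one per 250 lipids, in organic solvent, and electroform. Both fragments go onto three coated preparations: blank, epitope, and a mutant with alanines at the critical contacts. I can call the peptide sufficient if only the intact version recruits the probe. I'll check that pattern against cells with and without antigen.

I also need coated POPC vesicles bearing the epitope, which may take about 5 mol% PEG-lipid. If the unmodified fragment binds only those, the stiffer, thicker cholesterol-rich membrane may be hiding the epitope, so I shouldn't assume failed incorporation.

These amounts come from one Fab with two modifications, and my fragment could differ. Even clean specificity won't prove the sugar-coat explanation or give me the affinity on sperm.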